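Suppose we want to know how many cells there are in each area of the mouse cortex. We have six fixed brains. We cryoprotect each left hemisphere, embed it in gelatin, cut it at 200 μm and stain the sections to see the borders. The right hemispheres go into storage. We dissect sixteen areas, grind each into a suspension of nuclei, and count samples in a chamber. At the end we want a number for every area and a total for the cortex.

You will be tempted to add up the sixteen counts and stop. If you do, your total may be 25 to 30 percent too low, even if you never wash a suspension and you pick up every piece you can see. Agreement between aliquots won't warn you, since aliquots only sample what reached the homogenizer. Working out how many nuclei the blade cuts accounts for just a few percent. The rest probably goes bit by bit in cutting, trimming and transfer, though those shares haven't been measured.

So fetch the right hemispheres, because we are going to measure recovery for the entire procedure.

First, dissect the cortex whole from each unsectioned side and count it. Second, pool the sectioned pieces by area, making sure both sides have the same outer boundaries and the same treatment of white matter. Any mismatch will look like loss. Third, homogenize each area in a known volume, say 500 μl with DAPI, and sample straight from the homogenizer. Fourth, for each mouse, divide the intact total by the sum of its areas. Call that F. Fifth, multiply each area by that mouse's F, and only then average across mice. Report the raw counts and the factors as well.

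How do you check it? See whether F is similar between animals, and compare your intact totals with independent counts of cortex defined the same way. The corrected sum will match the intact total, but you forced it to, so that proves nothing.

We are assuming symmetric hemispheres and the same proportional loss for all areas and cell types. Each area's percentage stays put, and selective loss stays uncorrected.

Had we kept no intact side, we would multiply by about 1.4, allow at least 1.25 to 1.6, and label the result an estimate using a borrowed factor. That figure has thin support and suits only workflows like ours. Other thicknesses, bigger brains or coarser dissections need their own measurement.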